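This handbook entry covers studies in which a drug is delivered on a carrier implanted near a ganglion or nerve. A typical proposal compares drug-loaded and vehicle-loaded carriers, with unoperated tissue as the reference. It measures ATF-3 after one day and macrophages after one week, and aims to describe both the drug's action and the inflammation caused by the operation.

1. Add animals that undergo the identical exposure but receive no implant. Beside the rat spine, collagen sponge with buffer alone raises ganglion and nerve macrophages above the surgical level, so matching rises in two implanted groups cannot establish a surgical cause.
2. Check each new carrier, vehicle, site or species, as the response may differ. Use about five surgery-only and five vehicle-carrier animals.
3. At day 7, count ED1-positive cells per area in ganglion and nerve, blind, in evenly spaced sections. Bulk CD68 mRNA can miss an excess that counting reveals.
4. Interpret ATF-3 separately. It rises similarly at 24 hours with or without the sponge, so it cannot account for the later macrophages.
5. Subtract surgery-only counts from vehicle counts for the implant's effect, and vehicle counts from drug counts for the drug's. Each pair differs in just one respect. If no clear excess appears, report none detected, giving the day and group size.
6. Where surgery-only animals cannot be included, write up the rise as the combined effect of operation and implant.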